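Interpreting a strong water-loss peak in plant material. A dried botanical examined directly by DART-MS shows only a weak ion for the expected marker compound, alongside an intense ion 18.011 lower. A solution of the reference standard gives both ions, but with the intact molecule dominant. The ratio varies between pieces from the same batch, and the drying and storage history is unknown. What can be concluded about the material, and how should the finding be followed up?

The result is consistent with the marker being present, but does not establish degradation. The standard shows that water loss occurs in the source, and its extent varies with heating, position and matrix. The plant could also contain a dehydrated product or an unrelated isomer of it.

Powder several pieces together, extract about 50 mg in 1 mL of methanol, and compare extract, standard and spiked extract at 200, 275 and 350 °C. If the added standard also loses more water, the matrix is contributing. Excess dehydrated ion despite a normally behaving spike suggests a separate compound.

LC-MS is the deciding test, since an in-source fragment coelutes with the marker, whereas a pre-existing compound normally separates. Blaming storage would also require comparison with well-preserved, authenticated material.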